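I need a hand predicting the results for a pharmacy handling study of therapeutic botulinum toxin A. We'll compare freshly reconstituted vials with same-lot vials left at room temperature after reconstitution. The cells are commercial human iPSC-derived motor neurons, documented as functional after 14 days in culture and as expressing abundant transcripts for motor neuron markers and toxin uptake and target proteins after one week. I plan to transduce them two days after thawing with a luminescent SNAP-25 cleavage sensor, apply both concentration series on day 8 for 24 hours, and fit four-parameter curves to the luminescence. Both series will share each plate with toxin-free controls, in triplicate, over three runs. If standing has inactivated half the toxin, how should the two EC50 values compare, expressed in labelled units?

If half the toxin is inactive, each labelled unit delivers half the active dose. The comparison holds provided the stored material otherwise behaves like a dilution of the fresh material.

Neurons at day 8 may be less sensitive than at day 14, and transcripts alone do not prove function. However, both series meet the same cells, so lower sensitivity multiplies both EC50 values by the same factor and cancels. Immaturity would matter only if the response were too weak to define a curve, which is unlikely with the uptake machinery expressed and would be obvious in the fresh series.

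Two things do not strictly cancel. At equal active doses, the stored sample brings inactive protein and twice as much excipient and diluent. Competition by inactive toxin should be negligible at the picomolar or lower concentrations that therapeutic vials provide. Formulation effects should be confined mainly to the highest doses, where matching the vehicle across wells controls them.

The stored vials should therefore have an EC50 about twice that of the fresh vials in labelled units, giving a relative potency of about 0.5. The curves should be parallel on a log-dose axis with the same plateaus, so fit a shared slope and plateaus, especially if the stored series stops short of saturation.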